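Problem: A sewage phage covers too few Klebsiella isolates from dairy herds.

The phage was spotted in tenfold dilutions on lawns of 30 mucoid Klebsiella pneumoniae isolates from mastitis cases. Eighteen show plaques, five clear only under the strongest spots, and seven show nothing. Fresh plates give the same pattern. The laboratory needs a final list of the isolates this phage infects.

Passage the phage in broth with each of the twelve plaqueless isolates, then titre on an isolate where it plaques. Lawns and growth curves can both miss replication. Start at 10^4 PFU/ml, grow for three days with two daily 1:100 transfers, and titre filtered samples each day. Include known-host, phage-only and bacteria-only controls. Dilution alone leaves about 1 PFU/ml, so titres far above that, with clean controls, show replication. This behaviour is known from Acinetobacter baumannii, and your cultures will show whether it extends to these isolates.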